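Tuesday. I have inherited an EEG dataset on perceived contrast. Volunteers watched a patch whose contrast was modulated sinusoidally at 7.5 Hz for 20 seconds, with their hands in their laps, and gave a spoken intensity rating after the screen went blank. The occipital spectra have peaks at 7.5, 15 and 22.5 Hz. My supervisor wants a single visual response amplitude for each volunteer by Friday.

Summing the harmonics is the standard choice, so is there any reason to avoid it? It misleads when people continuously rate a stimulus cycling near 0.1 Hz, because the task can contribute harmonic peaks of its own. This patch cycled at 7.5 Hz, and nobody responded until it had gone. There was no rating movement synchronized with it, so I can read the harmonics as visual. I will subtract the mean neighboring-bin amplitude from each of the three peaks, add the corrected amplitudes, and average over our usual occipital electrodes.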